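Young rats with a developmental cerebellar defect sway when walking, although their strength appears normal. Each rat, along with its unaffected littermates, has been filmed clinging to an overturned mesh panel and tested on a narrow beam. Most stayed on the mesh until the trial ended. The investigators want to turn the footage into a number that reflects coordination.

Give hindlimb releases, in which the hindpaws come off while the forepaws hold, a provisionally favourable sign. This follows from how they probably arise.

Any sufficiently strong animal can hang from four paws, so hanging time T approaches the cutoff even with poor coordination. Climbing about requires surrendering support, which a coordinated animal can afford. An unsteady one stays attached and pauses. Observed detachments therefore comprise R releases plus E true failures, meaning missed grasps or grip losses ending directly in falls. Because R can rise with ability, the apparent error total R + E can rank the healthiest rats worst.

Have a blinded observer separate R from E, logging forelimb releases without a sign. Opportunity grows with time, so compare R/T when durations differ. Likewise calculate pauses/T and immobile time/T, reading higher values as worse. Pilot a pause minimum near 1 s, since 3 s could miss many.

This reasoning rests on limited mouse evidence. Check Spearman correlations with beam missteps within each rat group, and reconsider the sign if releases accompany missteps or early falls.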